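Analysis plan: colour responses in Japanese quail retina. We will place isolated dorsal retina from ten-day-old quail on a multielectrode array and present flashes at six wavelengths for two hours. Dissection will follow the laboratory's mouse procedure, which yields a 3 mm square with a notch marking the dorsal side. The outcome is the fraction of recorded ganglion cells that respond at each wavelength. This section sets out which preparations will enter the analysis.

We will amend the dissection and admit only rounded pieces cut from tissue that has never folded. In chick retina, corners tend to start spreading depression, a depolarising wave that can suppress responses across an entire piece. Such a wave would make our cells appear insensitive to whichever colours followed it, and discarding edge electrodes would not remove the error.

Working under infrared light in oxygenated, high-magnesium Ringer, we will flatten the retina on filter paper and record where it folds. We will cut 2–3 mm of unfolded tissue, or less if necessary, and round every corner before transfer. A sketch will replace the notch. Forceps damage will be trimmed away along a smooth curve.

A reference flash will recur between colour blocks. Pieces showing an advancing milky front or unstable reference responses will be excluded, and the origin of any wave will be inspected for a corner, fold or grip mark.

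Rounding rests on practical experience in chicks, and its benefit in quail is plausible but unconfirmed. We will therefore report each piece's outline and every exclusion.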